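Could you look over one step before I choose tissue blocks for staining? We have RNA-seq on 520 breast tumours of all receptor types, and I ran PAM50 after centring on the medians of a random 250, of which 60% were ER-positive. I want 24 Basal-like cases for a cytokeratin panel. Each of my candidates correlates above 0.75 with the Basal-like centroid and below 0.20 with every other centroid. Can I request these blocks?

Look first at the gap between each candidate's top two correlations. Yours all exceed 0.55, so keep the calls and request the blocks.

Random references cause trouble when a tumour is almost tied between centroids, because a different draw moves the gene medians enough to change the winner. Such cases call for recentring on the equally weighted average of the preliminary subtypes' means. Redrawing 250 tumours at the same ER proportion will not close gaps as wide as yours, so ordinary median centring is sufficient for selecting these 24.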